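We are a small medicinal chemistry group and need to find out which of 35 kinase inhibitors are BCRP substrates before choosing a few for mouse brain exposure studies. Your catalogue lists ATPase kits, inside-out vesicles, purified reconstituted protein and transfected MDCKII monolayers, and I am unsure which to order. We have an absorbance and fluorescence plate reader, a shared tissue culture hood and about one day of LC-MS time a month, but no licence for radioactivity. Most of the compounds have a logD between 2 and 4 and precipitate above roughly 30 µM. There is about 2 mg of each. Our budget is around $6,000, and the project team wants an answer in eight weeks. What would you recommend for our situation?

I would order the MDCKII-BCRP monolayers with matched parental cells and measure bidirectional transport. Compounds with logD 2 to 4 tend to leak out of vesicles and bind to membranes, giving false negatives, whereas monolayers handle them well. Ready-to-use plates save culture work, but get a quote first, since duplicates in both directions and both lines need 280 wells before controls.

To contain costs, screen all 35 in BCRP cells alone, which takes 140 wells plus controls, or two 96-well insert plates. Dose at 1 to 2 µM in HBSS with HEPES at pH 7.4, keep DMSO at or below 0.5%, and sample both sides after two hours at 37 °C. This stays well below your solubility limit and uses very little compound. Include prazosin as a positive control and check integrity with Lucifer yellow on your plate reader. Adding 1 µM zosuquidar suppresses endogenous canine P-gp.

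Then retest your best eight or so in triplicate, with parental cells and with and without 1 µM Ko143. An efflux ratio of at least 2 that collapses with Ko143 identifies a substrate. If recovery is below about 70%, try low-binding plates and 0.5% BSA on both sides before trusting a negative.

LC-MS is your bottleneck, so book days around weeks three and seven now. Pool samples after the assay in groups of four or five compounds with distinct masses, which brings the screen to roughly 100 to 150 injections with standards. If that will not fit, outsource the analysis or screen only your most potent candidates.

ATPase kits are a cheap way to prioritise, but miss some substrates, since a transported compound can leave the rate unchanged or even lower it when basal activity is high. Vesicles are better for polar compounds or inhibition testing, and purified protein suits mechanistic work.

Before committing to mice, test the finalists against P-gp too, since it also keeps many kinase inhibitors out of the brain. Check mouse Bcrp if any money remains.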